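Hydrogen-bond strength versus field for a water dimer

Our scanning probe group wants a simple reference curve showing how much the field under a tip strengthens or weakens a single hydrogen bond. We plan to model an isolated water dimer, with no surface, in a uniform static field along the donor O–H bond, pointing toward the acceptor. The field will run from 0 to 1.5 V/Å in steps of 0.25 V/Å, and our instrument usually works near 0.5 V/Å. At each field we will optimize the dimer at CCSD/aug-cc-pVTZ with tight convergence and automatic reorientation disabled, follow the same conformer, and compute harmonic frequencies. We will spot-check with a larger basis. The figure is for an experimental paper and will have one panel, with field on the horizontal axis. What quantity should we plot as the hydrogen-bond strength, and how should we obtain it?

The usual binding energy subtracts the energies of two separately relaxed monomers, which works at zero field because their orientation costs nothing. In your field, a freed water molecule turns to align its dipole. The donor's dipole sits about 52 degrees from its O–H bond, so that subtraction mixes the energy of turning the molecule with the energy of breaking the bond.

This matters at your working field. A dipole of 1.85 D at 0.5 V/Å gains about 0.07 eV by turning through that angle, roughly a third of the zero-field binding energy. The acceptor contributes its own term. Is that turning energy part of what you want to measure? I think it is, because molecules must give up some alignment to form the bond and regain it on parting. Freezing them in their dimer orientations would omit that cost, and could suggest strengthening at a field where the pair is no harder to separate.

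The quantity for your panel is therefore the binding energy relative to relaxed monomers in the same field. For every field value, optimize an isolated water with its dipole aligned, using the same method and basis as for the dimer. Subtract the dimer energy from twice that monomer energy and plot the result in meV, explaining in the caption that it includes reorientation and deformation.

I expect polarization to strengthen binding toward the top of your range, but near 0.5 V/Å the competing terms may nearly cancel, so repeat that point and zero field in the larger basis before quoting a sign. The donor red shift serves only as corroboration, since the field also shifts the vibrations of an unbonded molecule.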